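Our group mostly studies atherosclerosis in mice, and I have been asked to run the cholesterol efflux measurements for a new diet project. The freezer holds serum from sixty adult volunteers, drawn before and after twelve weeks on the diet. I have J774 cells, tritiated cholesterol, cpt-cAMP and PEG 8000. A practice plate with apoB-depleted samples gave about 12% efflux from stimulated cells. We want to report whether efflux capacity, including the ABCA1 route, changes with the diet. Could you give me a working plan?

The standard assay on cAMP-treated cells suits your question. Its interpretation needs special care with mouse serum, where ABCA1 may provide only about 1 percentage point of a 10-12% total. Your samples are human, and ABCA1 contributes substantially with human serum, so you can proceed in the ordinary way.

1. Thaw all samples in the same manner. Add 0.4 volumes of 20% PEG 8000, let the apoB lipoproteins precipitate, centrifuge, and keep the supernatant.
2. Label the J774 cells with tritiated cholesterol, wash them, and give them 0.3 mM cpt-cAMP for 16-18 hours.
3. Wash again and add supernatant at 2.8%, which corresponds to 2% serum. Use triplicate wells, and put both visits from each volunteer on the same plate.
4. Include serum-free blanks and a pooled human reference serum on every plate. As a routine induction control, test lipid-free apoA-I on stimulated and unstimulated cells, and look for a severalfold difference.
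5. After four hours, collect the medium, clear it of detached cells, and count it. Extract the cell layer and count that too.
6. Work out percent efflux as 100 × medium counts / (medium + cell counts), and deduct the blank.
7. Average the triplicates and divide by the plate's reference value to reduce variation between runs.
8. Calculate each volunteer's change from baseline, and report the mean change with its confidence interval. The volunteers are your replicates.

Call the outcome the cholesterol efflux capacity of apoB-depleted serum from cAMP-treated J774 cells. It combines a substantial ABCA1 contribution with the other routes, which is what you set out to measure. You would need unstimulated wells for every sample only if you later wanted to assign a change specifically to ABCA1.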